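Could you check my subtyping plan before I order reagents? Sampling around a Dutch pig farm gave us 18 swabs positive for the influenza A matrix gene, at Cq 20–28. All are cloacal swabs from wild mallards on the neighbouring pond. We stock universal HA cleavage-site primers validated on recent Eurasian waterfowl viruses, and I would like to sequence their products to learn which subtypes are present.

Go ahead with the primers you have. Universal HA pairs can miss even strong positives when they are carried over to lineages they fit poorly, as when avian-validated primers are used on European swine viruses. Your swabs came from mallards, however, and your pair was validated on viruses from just such birds. The nearby pigs give you no reason to redesign it. Run the established RT-PCR with positive and negative controls, purify and sequence the products, and compare the reads with avian references. Refer any H5 or H7 promptly to your national reference laboratory.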